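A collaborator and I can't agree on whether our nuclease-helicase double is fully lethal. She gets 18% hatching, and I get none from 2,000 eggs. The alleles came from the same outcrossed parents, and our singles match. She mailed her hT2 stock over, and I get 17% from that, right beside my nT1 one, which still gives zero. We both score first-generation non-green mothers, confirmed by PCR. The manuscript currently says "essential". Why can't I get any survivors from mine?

Most likely, your zero comes from the nT1 stock. Doubles such as mus-81; him-6 or slx-1; him-6 can look fully lethal when derived from nT1 yet be partly viable from hT2, even though the mothers carry no balancer. Counting more eggs won't help, because they all share that history.

The cause is unknown. Maternal products could differ, since hT2 balances parts of I and III, and nT1 parts of IV and V. A linked lethal modifier or accumulated damage is also possible.

Confirm which locus is heterozygous in each stock's green animals. Then make unbalanced double heterozygotes from fresh singles, and score their PCR-confirmed double-mutant daughters. Propagate her survivors for several generations too, genotyping them, and try a second allele to check for a suppressor. If both checks hold, favour her figure. If survivors are sterile or lay only dead eggs, consider partial maternal rescue.

Drop "essential" and report both results, naming the balancers. If 18% is clearly below the product of the singles' hatch fractions, write "synthetic reduction in viability".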